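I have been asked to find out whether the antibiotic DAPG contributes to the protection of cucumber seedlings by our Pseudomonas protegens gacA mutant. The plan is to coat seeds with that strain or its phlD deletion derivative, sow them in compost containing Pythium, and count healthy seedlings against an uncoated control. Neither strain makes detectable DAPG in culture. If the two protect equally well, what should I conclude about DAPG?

I could only call its role unresolved. PhlD makes phloroglucinol, and deleting it leaves PhlA and its partners in place to convert that compound to DAPG. On agar, a gacA mutant given phloroglucinol makes DAPG even without phlD. On potted peas, its protection survives losing phlD but weakens without phlA. The surroundings may supply the intermediate, though poor colonization or a second mutation in the phlA strain could also explain that. The pattern is known for one strain in pasteurized greenhouse mix, so I need to test my compost.

What I need most is an in-frame phlA deletion in the same gacA background. Although phlA comes first in the cluster, it acts after phlD. I will sow seeds carrying the parent and each deletion side by side.

I will also grow all three on potato dextrose agar with 50 µg/mL phloroglucinol, measuring both DAPG and Pythium inhibition. I need solvent controls, plus phloroglucinol without bacteria to confirm that the dose alone does not inhibit my Pythium. If feeding restores production in the phlD deletion, that strain cannot exclude DAPG. Failed rescue would make bypass less likely, although uptake and expression may differ in compost.

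If only the phlA deletion protects less well, and feeding rescues the phlD deletion but not the phlA deletion, I will suspect an outside precursor. I will then complement phlA, compare root colonization, and measure phloroglucinol and DAPG in the compost. If both deletions weaken protection, internal synthesis is likely. If neither does, the strain's own DAPG is probably dispensable there.

I will build the phlA deletion before sowing anything.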